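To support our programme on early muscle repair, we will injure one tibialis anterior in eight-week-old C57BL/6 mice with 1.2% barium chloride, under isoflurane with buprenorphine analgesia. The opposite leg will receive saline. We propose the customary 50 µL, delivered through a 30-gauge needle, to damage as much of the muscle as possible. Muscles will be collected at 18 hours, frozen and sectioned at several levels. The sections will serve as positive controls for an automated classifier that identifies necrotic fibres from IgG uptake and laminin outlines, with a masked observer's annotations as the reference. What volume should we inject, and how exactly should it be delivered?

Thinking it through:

What do these sections need to deliver? They need plenty of necrotic fibres that contain IgG and keep a traceable outline. I'll check whether the injury gives you both.

Will IgG be inside the fibres by 18 hours? I expect so. Barium blocks potassium channels, causing depolarisation, calcium overload and membrane rupture within hours. It also damages capillaries, but leaking plasma should supply IgG. Will laminin survive? The basal lamina largely persists after this injury. The heaviest macrophage invasion comes later, so most outlines should remain readable.

Is 50 µL too much? It is about the volume of the muscle itself, so some will escape and may reach the neighbouring extensor. Does that matter? You aren't using that muscle as a control. The saline leg may show a damaged needle track, but the observer will annotate those fibres as they appear.

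What if parts of the muscle are spared? That would matter if you assumed every fibre was dead. Your reference is the masked annotation, so surviving fibres just provide useful negatives. Sectioning at several levels also covers uneven spread.

Could the barium harm the whole animal? The dose is 0.6 mg, or roughly 25 to 30 mg/kg. I wouldn't increase it, but it is customary in adult mice and normally tolerated in one leg.

I find no good reason to change the plan, and I am confident it will give usable positives. Inject 50 µL as usual. Shave and clean the skin. Insert the 30 gauge needle near the distal tendon at a shallow angle, just lateral to the tibia. Advance along the muscle's long axis towards the knee, stopping short of its upper end. Inject steadily over about 20 seconds while drawing back through the belly. Pause for about ten seconds before removing the needle. Deliver the saline the same way and collect at 18 hours.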